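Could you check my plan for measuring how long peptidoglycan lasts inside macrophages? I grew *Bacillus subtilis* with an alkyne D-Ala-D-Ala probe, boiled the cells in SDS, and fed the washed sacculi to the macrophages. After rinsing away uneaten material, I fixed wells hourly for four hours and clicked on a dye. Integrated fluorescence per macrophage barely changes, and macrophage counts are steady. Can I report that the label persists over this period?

A hasty verdict that your flat curve hides rapid turnover would be wrong. That problem arises when living intracellular bacteria keep incorporating retained probe after washing, even against excess unlabeled D-Ala-D-Ala. Exposing it takes a chase with a reversible synthesis inhibitor, followed by washout to see whether label returns.

Your sacculi were boiled in SDS, so they cannot incorporate anything, and an inhibitor would add nothing. Keep your ordinary chase. Subtract background, plot integrated fluorescence per macrophage against time, and report that little label was lost over four hours.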